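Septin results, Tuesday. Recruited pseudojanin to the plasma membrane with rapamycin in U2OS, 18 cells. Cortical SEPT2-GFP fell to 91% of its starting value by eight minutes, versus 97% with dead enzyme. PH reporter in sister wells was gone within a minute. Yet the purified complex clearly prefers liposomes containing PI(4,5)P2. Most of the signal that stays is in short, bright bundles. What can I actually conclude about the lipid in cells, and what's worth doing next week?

Most SEPT2 that was cortical when you added rapamycin doesn't need normal PI(4,5)P2 levels to stay put for eight minutes, assuming depletion matched the sister wells. The six-point difference needs replication. Your liposome result still fits, since the bundles are probably held on actin and could mask a lipid-dependent pool.

Next week, I'd work in this order:

1. Reanalyze bundles and diffuse cortex separately. Selective diffuse loss would suggest two pools.
2. Repeat on three days with a far-red PH reporter in sister wells (it can compete for the lipid), imaging for 30 minutes to allow for slow turnover. If your anchor is Lyn11-FRB, compare unnormalized cortex over cytosol with and without it. It might already have displaced some septin, which both normalization and the dead control would hide.
3. Deplete, then add 1 µM latrunculin A, comparing active and dead enzyme. Extra septin loss with active enzyme suggests actin was masking lipid dependence.

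If nothing differs, try FRAP after depletion, since the lipid may aid recruitment rather than retention. Overnight expression of active versus inactive 5-phosphatase IV also tests dependence without the anchor, though its effects can be indirect.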